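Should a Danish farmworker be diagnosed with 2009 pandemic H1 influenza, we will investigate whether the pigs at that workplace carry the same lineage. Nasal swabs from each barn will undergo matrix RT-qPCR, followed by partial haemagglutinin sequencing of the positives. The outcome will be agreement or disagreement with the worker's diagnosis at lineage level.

We will sequence pan-HA-SIV products, pooling one primer pair for each swine lineage. One or more universal sets leave most European pig swabs untyped, strong positives among them, which could conceal a match. Pooled primers recover approximately two thirds of these, but few above Cq 30.

One-step SuperScript III/Platinum Taq reactions (25 µL, 5 pmol per primer) will receive 48°C (30 min), 94°C (2 min), 45 cycles of 94°C (30 s), 55°C (30 s) and 68°C (40 s), then 68°C (2 min). Any reliable pandemic H1 sequence will count as agreement.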